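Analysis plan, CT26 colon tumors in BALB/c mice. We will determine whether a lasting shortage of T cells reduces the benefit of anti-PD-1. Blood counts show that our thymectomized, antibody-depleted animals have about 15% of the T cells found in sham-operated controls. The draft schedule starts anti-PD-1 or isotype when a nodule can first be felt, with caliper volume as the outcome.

Few T cells can suffice against a tiny immunogenic tumor, so early treatment may conceal a severe deficit. We will therefore first pilot anti-PD-1 against isotype in both hosts at several starting volumes, including 100–200 mm³, and adopt any setting that separates them. If advanced tumors resist treatment even in shams, every arm will receive local irradiation and cisplatin before antibody, which can restore benefit in controls while severely depleted mice gain none. This reasoning comes from limited MC38 evidence, and laboratories disagree about larger tumors, so we will verify it in CT26.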